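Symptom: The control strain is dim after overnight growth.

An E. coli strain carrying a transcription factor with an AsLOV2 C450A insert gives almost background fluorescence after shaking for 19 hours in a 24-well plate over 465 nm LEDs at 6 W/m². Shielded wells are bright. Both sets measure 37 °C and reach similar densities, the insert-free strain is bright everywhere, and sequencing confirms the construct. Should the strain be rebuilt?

Keep the strain, since rebuilding would probably reproduce the result. The likely cause is real photoswitching. C450A tolerates a short spell of bench light, but continuous blue exposure over many hours can turn the hybrid off without the usual photoadduct.

Shield wells throughout growth whenever you need the active state, and use the insert-free strain as the illuminated control. No safe exposure limit is established. To find yours, vary the hours of illumination at fixed temperature and total growth time, then compare fluorescence per unit density with that of shielded wells.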